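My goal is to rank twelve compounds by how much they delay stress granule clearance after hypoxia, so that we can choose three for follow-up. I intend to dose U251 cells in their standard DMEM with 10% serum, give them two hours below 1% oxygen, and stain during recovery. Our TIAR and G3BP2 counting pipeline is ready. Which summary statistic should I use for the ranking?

Use the area under the recovery curve, but first make sure there are granules to clear. Standard DMEM often contains 1 mM sodium pyruvate, which can stop them forming under hypoxia. If vehicle cells start near zero, you have no reference clearance rate. A compound might still produce persistent granules in that medium, but you could not separate slower clearance from increased formation.

Rinse into high-glucose DMEM with glutamine and 10% serum, without pyruvate, an hour before exposure, adding compound or vehicle at that point. Take off half the medium just before your two-hour hypoxia. Fix one set instantly, then others at 15, 30, 60 and 120 minutes of recovery. Vehicle granules should largely vanish by 30 minutes.

Divide each percentage of positive cells by its time-zero value, integrate over time and compare with vehicle across triplicates. Include normoxic drug controls.

Pyruvate sensitivity has been little explored, so before spending compounds, test growth medium, pyruvate-free medium and a 1 mM add-back under hypoxia and normoxia. Proceed once vehicle cells respond clearly to hypoxia alone.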